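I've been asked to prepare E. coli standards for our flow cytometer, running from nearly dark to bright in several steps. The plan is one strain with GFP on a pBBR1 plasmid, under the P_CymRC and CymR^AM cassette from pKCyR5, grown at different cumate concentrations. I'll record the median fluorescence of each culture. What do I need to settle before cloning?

I need to change the repressor first. Its S110G and A171V substitutions raise uninduced expression and together make low doses induce strongly. My darkest standard would be too bright and my steps would bunch up, whichever instrument reads them. I'll restore both Ser110 and Ala171, keeping P_CymRC and the codon-optimized gene. That gives less background than either the evolved or the canonical circuit, with a wider dose response. The ethanol-only culture will still make a little GFP, so I'll use GFP-free cells as the dark standard and space the rest across 2.5 to 200 µM cumate.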